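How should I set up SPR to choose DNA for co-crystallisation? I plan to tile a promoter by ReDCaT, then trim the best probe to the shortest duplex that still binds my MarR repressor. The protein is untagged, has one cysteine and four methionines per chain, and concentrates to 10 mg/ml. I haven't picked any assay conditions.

Best answer: Trimming relies on the signal disappearing when the site does. With a mass detector, that can fail if proteins couple to one another, because a little off-site binding then weighs a great deal.

Your cysteine offers a way to couple. Even one per monomer can leave an oxidized MarR repressor responding strongly to all tiles, probably through disulfide-linked multimers. You might cut away the operator, still see binding, and set up trays with the wrong DNA.

Add fresh 1 mM DTT to HBS-EP+, and use it for running and dilution from the first screen through the last truncation. Try 10, 100 and 1,000 nM protein, with an unrelated probe as a control. Should everything bind, pre-reduce the protein and rerun before reaching for dilution, salt or competitor. Begin trimming only when a few tiles clearly beat the control.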